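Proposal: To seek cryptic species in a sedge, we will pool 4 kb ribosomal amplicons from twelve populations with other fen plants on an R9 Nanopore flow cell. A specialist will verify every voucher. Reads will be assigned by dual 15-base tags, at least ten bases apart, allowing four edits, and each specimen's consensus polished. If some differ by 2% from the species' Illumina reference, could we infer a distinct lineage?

Review: Misidentification is the obvious objection, but the verified vouchers answer it.

My concern is that noisy labels are being sorted at the very limit of their theoretical tolerance. Such a limit holds only if each label is correctly located and carries no more errors than allowed. Otherwise, items can be filed under another source, and whatever is built from the file inherits them.

Here a damaged tag, or flanking sequence resembling one, can put another plant's read among the sedge's, and polishing cannot be trusted to outvote it. With these tags, four edits mixes taxa, which is probably why consensus error averages about 2%, against 0.2% at two. The size rests on limited evidence, but it equals your proposed signal. You could be naming an artefact.

Please require both indexes at two edits, and recover depth by sequencing more. Plan for at least 100 reads per specimen after quality and length filtering, with 30 as the minimum, and cluster each set to look for foreign taxa. Subsample a few deep specimens against their own independent references to see where accuracy levels off. Pursue only divergence that survives strict matching at that depth.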